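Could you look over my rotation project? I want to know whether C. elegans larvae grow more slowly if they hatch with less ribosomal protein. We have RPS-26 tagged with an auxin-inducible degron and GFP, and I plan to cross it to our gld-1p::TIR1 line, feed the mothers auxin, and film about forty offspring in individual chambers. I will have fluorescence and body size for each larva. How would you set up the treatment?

Change the cross to sun-1p::TIR1. With that driver, maternal auxin lowers hatchling RPS-26 and slows early growth. A gld-1p line leaves hatchling levels unchanged even at 1 mM, so you could end up filming undepleted larvae.

Grow well-fed mothers at 25°C, move them at L4 to 250 µM auxin (IAA) for 24 hours, and hatch their embryos without auxin. Keep untreated mothers of the same strain as controls. Measure growth from about 2.5 to 6 hours after hatching, and interpret it once you have confirmed that GFP per pixel at hatching is down by roughly a tenth.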